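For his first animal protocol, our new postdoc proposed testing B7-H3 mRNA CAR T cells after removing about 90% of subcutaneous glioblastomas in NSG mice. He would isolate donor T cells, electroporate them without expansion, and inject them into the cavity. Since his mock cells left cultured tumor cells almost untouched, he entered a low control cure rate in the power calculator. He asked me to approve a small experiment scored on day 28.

Most people would likewise estimate control cures from killing in culture. Yet in a nearly emptied tumor bed, unexpanded mock cells can clear roughly 80–100% of tumors within weeks. Distinguishing 95% remission from 85% would take about 140 mice per arm.

I asked him to make early burden primary and remission secondary, because transient CAR activity should precede the mock response. He should image after surgery, apply a residual-signal cutoff, and image again on days 2, 4, 6 and 8. The comparison is change in log bioluminescence against same-donor mock cells. Each arm needs about 16(σ/Δ)² + 1 mice, with σ the standard deviation of that change and Δ the difference sought. He should add saline and irrelevant-CAR arms and require early separation from both cellular controls.

I also suggested five days of expansion, which tends to reduce background cures and graft-versus-host disease. The evidence is slim, and the timing comes from two doses of expanded cells. He should therefore pilot each donor for variability, CAR duration and onset of mock regression before fixing his window.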